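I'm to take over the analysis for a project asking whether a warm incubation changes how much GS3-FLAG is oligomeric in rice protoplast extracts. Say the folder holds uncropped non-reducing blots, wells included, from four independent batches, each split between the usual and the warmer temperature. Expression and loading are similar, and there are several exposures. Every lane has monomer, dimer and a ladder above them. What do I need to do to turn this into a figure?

The main job is to calculate oligomer/(monomer + dimer + oligomer) for each lane, straight from these blots. I would need partial reduction if all the signal in all the samples were oligomer, because lanes like that can look alike even when the samples differ. Here I have all three forms in every lane, so a shift in either direction can register. The non-reducing blots are the right data.

I'll begin by choosing, for each blot, an exposure where the faint bands are measurable and the strongest is unsaturated. All three measurements for a lane must come from that one raw image.

Next I'll draw a box around the monomer, another around the dimer, and a tall one covering everything above it, up to and including the well. The marker will let me put the boundaries at the same sizes on every membrane. I'd like to do this with the temperature labels hidden, so my expectations don't move the boxes.

For each box I'll take the integrated intensity and subtract background scaled to its area. That matters most for the tall box, which collects more background than the others. Then I'll work out the eight fractions.

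Since each batch was split between temperatures, the values are paired. I'll subtract the control fraction from the warm fraction within each batch, then calculate the mean of those four differences and its confidence interval. My sample size is four, regardless of how many exposures there are.

The figure needs one full-height blot with the three regions marked, and a plot with a line joining each pair. I'll label the axis "oligomer fraction in extract" and answer the temperature question from those paired differences.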